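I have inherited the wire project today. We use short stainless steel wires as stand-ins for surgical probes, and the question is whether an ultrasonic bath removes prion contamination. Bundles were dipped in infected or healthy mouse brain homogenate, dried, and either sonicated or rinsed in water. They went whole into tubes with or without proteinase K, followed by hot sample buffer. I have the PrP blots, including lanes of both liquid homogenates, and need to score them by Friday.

My instinct is to look for bands that have dropped 6–8 kDa and dismiss anything else as undigested. But where was the protein when the enzyme reached it? It was still dried onto steel. There, resistant PrP can simply fade while staying at its starting height, so my instinct could credit the bath with a success it never had.

What I need is the comparison between infected and healthy wires, loaded equally. Both rinsed sets must show convincing signal without enzyme. With enzyme, the healthy wires must go blank, which rules out steel protecting ordinary PrP. Otherwise I will titrate the enzyme until they do. The healthy liquid should also clear, and the infected liquid should shift.

Given all that, I will call any PrP persisting on infected wires resistant, whether or not it has moved. On sonicated wires, that means leftover contamination.

The support for this is thin and comes from beads, so I will check my rinsed infected wires to see which pattern wires give. An empty lane still cannot prove that infectivity is gone.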